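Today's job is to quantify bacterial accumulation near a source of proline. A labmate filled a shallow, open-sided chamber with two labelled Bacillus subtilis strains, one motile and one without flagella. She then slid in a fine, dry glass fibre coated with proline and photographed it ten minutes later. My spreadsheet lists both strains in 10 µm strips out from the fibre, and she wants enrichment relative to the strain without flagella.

I need reference cells right up to the source. That can fail when a wet gel is there first and the added suspension leaves a cell-free layer around it, which only swimmers cross in time. This fibre went dry into liquid that already held both strains, so the liquid touching it is the suspension itself.

The requested analysis is therefore appropriate. I will express each strain's density as a fraction of its far-field level, divide the motile value by the non-motile value in each strip, and plot that against distance.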